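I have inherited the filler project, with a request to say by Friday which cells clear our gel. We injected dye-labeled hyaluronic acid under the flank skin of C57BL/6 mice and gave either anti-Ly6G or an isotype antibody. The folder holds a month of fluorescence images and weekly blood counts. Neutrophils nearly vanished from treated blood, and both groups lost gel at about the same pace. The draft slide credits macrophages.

That slide has to change. The gel keeps recruiting whichever neutrophils escape the antibody, and a few may make all the oxidant needed. On Friday I can only say that depleting circulating neutrophils had little effect and their role is unresolved.

What would settle more? Above all, I need to switch off the oxidative burst, so I will request gp91phox-deficient mice with controls of the same sex and background. I will divide each signal by its early baseline and compare plateaus and times to 50%. Losing the burst can nearly halt breakdown even when depletion does nothing visible.

Next I will irradiate mice, transplant stem cells, and sample gels while stable and as they start fading. Renewed breakdown as neutrophils arrive, together with protection in the mutants, would support a key role for them. Oxidized alginate, which hydrolyzes, should be unaffected by irradiation.

I also need early and half-life explants, stained intracellularly for Ly6G, to calculate depleted over control counts. Macrophages will remain possible contributors, since both interventions reach them too.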